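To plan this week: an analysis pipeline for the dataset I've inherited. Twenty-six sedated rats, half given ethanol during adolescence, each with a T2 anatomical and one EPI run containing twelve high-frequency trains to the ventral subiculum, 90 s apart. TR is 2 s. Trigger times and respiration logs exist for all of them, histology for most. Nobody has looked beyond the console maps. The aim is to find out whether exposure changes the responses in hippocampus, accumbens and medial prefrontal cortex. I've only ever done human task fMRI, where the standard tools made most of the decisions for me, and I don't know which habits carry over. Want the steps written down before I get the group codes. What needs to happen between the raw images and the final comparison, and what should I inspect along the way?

I'll keep the usual two-level analysis, with rat as the unit, but inspect individual trains before choosing a response model.

First I'll check orientation, voxel sizes and trigger alignment, allowing for dummy scans. I'll set exclusions for misplaced electrodes, dropout, motion and unstable breathing, never for weak responses, and flag rats without histology.

Then come motion correction, brain masking and registration through the T2 to the SIGMA rat template with ANTs, checking every overlay. Human defaults may need header voxel sizes scaled tenfold. I'll extract unsmoothed signals from three ipsilateral atlas ROIs, checking temporal SNR, and smooth maps by about two voxels.

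Next I'll plot each full run, unfiltered, against respiration and motion. Subicular trains can provoke afterdischarges, so I'm looking for huge, prolonged or spreading responses followed by suppression. If recovery times for the first hippocampal response form two clusters, I'll label each rat prolonged or brief, for all three regions. The marker is indirect, but late responses can differ between these states, so dropping the first train isn't enough.

The human HRF is too slow for rats, so I'll use a finite impulse response model over about 60 s, plus per-train estimates, with drift correction that preserves sustained elevations. My primary measure will be mean percent change from the preceding 12 s, in a window chosen from the pooled data, averaged over the late trains where responses plateau. I'll examine time to peak and the first train separately.

Finally, I'll compare groups, Holm-corrected across regions, adding state and its interaction with group if both classes are large enough, or otherwise using the larger class. Since ethanol could change afterdischarge frequency and bias that comparison, I'll also report state counts and the result for all rats. Sensitivity analyses will omit ambiguous sessions and unverified placements. I'll run everything on dummy labels and freeze it before unblinding.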